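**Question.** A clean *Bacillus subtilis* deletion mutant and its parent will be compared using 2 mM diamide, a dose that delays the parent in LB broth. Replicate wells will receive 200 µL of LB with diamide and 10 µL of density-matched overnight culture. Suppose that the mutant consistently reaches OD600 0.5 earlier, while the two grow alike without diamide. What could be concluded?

**Model answer.** One might suspect that the mutant simply grows faster, but the untreated cultures exclude that.

The dose is also inherited, and inherited values mislead when a condition that they depend on changes. With diamide, that happens on moving to agar, probably because scattered cells cannot clear it collectively. A heat-shocked library is selected on plates at about 200 µM, with satellite colonies at half that and no colonies in 40 hours at double.

Here, however, a broth dose is being used in the same broth, where 2 mM gives just the delay that the assay measures. The ordinary reading therefore holds, and the mutant is more tolerant of diamide under these conditions. Keep the dose, and report the mutant's time to OD600 0.5 divided by the parent's, with the spread among replicates.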